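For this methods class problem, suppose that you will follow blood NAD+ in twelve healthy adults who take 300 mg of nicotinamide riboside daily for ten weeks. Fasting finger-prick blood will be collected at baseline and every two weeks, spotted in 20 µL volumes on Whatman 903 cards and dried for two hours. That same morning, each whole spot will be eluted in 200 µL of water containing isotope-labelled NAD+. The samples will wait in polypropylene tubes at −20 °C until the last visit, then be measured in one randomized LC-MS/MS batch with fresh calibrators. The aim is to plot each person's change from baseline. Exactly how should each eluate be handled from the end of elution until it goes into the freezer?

The tempting plan is to cap the eluate and freeze it, so let's ask what is still happening in that tube. We have made a blood lysate in water. Drying does not reliably destroy enzymes such as red-cell CD38, and rehydration may let them consume NAD+ again. Meanwhile, NADH can oxidize and add to the pool.

Would −20 °C stop this? It would slow it greatly, but freezing concentrates enzymes and substrates in pockets of liquid, and activity can resume on thawing. Our baseline samples wait ten weeks while the final ones hardly wait at all, so uncorrected loss would resemble a supplement response. Randomizing the run and using fresh calibrators cannot undo that.

Doesn't the labelled NAD+ protect us? To a large extent it does, because once mixed, both forms should disappear together and preserve their ratio. But it cannot rescue a measurement if both peaks sink toward the quantification limit, and it does not correct for new unlabelled NAD+ forming. We should therefore remove the enzymes before storage.

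Spinning alone would leave soluble enzymes behind. Heating risks hydrolysing NAD+, alkali degrades it, and perchloric acid would need cleanup before mass spectrometry. Cold, mildly acidified solvent precipitates protein while keeping NAD+ in conditions it tolerates.

So, as soon as a fixed, short elution ends, we put the tube on ice, mix it and transfer 150 µL away from the paper into 600 µL of prechilled acetonitrile and methanol, mixed equally and containing 0.1% formic acid. We vortex for thirty seconds, leave it on ice for ten minutes and spin at about 16,000 g for ten minutes at 4 °C. We then divide the clear supernatant between two labelled, gasketed polypropylene tubes and put them straight at −20 °C, where they will remain liquid. The timing stays identical at every visit.

We can be fairly confident that this will preserve usable signals and ratios, though ten-week stability in this matrix remains an expectation. As our one precaution, we should store aliquots of a pooled extract now and verify both its ratio and its labelled peak area against fresh standards over that period.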